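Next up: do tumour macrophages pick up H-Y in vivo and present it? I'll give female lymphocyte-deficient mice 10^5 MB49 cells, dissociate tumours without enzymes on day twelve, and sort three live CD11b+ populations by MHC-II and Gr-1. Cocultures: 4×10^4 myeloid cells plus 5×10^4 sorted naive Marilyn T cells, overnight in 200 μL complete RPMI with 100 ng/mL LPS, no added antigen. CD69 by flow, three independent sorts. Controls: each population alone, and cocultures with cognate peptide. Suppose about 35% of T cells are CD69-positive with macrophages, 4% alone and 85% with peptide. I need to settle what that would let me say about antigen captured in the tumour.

The weak point to examine is what CD69 means in these wells. It works as a readout of recognition when antigen is the only thing that can switch it on. But naive T cells also raise CD69 in response to cytokines, especially type I interferon, without TCR engagement. You are giving macrophages 100 ng/mL LPS, a strong inducer of interferon-beta, and leaving them overnight with T cells in 200 μL.

To explain your result, that route would have to turn on about a third of the T cells, which is well within its reach. T cells alone, even with LPS, lack the macrophage cytokines, so the 4% doesn't measure this background. The 85% with peptide shows only that the cells can present and respond. Comparing your three populations won't settle it either, since they may differ in cytokine output as well as MHC-II.

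A second possibility is that antigen is acquired after harvest, from debris or contaminating MB49 cells. With a clean sort, little material should carry over compared with twelve days of exposure in the tumour, so I think this is the smaller concern. You can check it by mixing congenically marked female macrophages into the tumour during dissociation, then sorting and testing them.

As designed, 35% would let you say that LPS-treated tumour macrophages induce CD69 on Marilyn cells, but not that they captured and presented H-Y. Presentation is plausible, but its share can't be judged without a specificity test. Put distinguishable naive T cells of irrelevant specificity, such as OT-II, in the same wells, and include I-Ab blockade with an isotype control and cultures without LPS. Macrophages from an H-Y-negative tumour would strengthen the case, as would IL-2 or proliferation. A Marilyn-specific response that disappears with blockade, together with a negative mixing control, would support capture in the tumour.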